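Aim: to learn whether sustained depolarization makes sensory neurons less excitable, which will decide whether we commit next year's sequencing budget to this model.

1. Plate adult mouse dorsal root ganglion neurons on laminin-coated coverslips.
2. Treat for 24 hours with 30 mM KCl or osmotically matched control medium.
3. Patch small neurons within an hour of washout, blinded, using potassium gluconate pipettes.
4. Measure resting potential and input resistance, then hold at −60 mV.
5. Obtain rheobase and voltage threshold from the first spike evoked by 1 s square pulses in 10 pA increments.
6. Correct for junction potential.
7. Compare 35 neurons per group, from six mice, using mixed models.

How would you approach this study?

Several likely sources of error are already handled. The osmotic control separates added potassium from added solute, holding at −60 mV stops differences in resting potential from driving rheobase, and mixed models account for cells sharing a mouse. Recovery after washout could shrink an effect, but an adaptation built over 24 hours and worth sequencing should plausibly outlast your one-hour window. Small neurons are heterogeneous, although with blinded selection that should mainly add scatter.

My main concern is that step 5 measures only how hard it is to evoke the first spike. Excitability also includes how many spikes a neuron produces once past threshold, and the two can change independently. In small sensory neurons, initiation depends heavily on leak conductance, low-threshold potassium currents and Nav1.7. Sustained firing depends more on Nav1.8 availability, cumulative sodium channel inactivation and the currents that produce adaptation. A treated neuron could therefore have a normal rheobase and voltage threshold, yet fire twice where a control fires ten times.

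Sweeps at rheobase usually contain only one or a few spikes, so you could not recover that information afterwards. A higher rheobase would be informative, but an unchanged one could lead you to abandon a model that really does reduce firing. Resting potential and input resistance would not close that gap.

I would run the study with one change: continue the 1 s steps beyond the first spike, to roughly three or four times rheobase, and make spike count a planned outcome alongside rheobase. Compare counts at matched currents and at multiples of rheobase, including the proportion of cells that fire repeatedly. This should add only a few minutes per cell. I cannot say which property will shift, but I am confident that first-spike measures alone risk a misleading negative for your budget decision.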